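The reporter screen I read about is meant to find compounds that stop bacteria secreting proteins. Blocked secretion feeds back to dim a reporter gene. Modest inhibitors leave it bright, probably because the feedback requires a severe block, so finding them means measuring secretion itself.

I also read that a growing nerve tract can reach its target although many axons stall at a bend. Scoring arrival probably misses this because the successful axons suffice, whereas the tract's narrowing reveals it. The common thread is one of logic: some activity scores the same as all of it.

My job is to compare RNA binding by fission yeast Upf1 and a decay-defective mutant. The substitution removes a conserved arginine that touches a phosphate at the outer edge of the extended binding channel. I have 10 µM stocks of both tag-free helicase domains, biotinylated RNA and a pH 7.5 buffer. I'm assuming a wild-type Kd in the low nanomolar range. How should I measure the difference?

I'm looking for a partial defect in something with capacity to spare, which a pass-or-fail test tends to conceal. A micromolar pulldown band would be my bright reporter, or my innervated target. Both proteins could load almost completely, and I'd call a weakened one normal.

With UPF1, losing one such contact can barely dim the band even when cellular function suffers badly. Probably the remaining contacts keep Kd below the assay concentrations. Results differ among labs, and I can only suspect it for this protein, so I'll check. I'll load the RNA sparsely on interferometry sensors, run protein concentrations on both sides of Kd, and fit association and dissociation rates. Any pulldown I'll predict from those numbers, taking matching bands to mean only that binding persists.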